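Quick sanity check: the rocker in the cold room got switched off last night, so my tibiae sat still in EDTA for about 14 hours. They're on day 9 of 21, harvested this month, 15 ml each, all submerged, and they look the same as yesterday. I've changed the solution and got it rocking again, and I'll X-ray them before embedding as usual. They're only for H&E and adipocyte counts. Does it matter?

No, it doesn't matter, and your tibiae should be fine. EDTA keeps chelating calcium whether or not it's moving, and 15 ml is a generous excess for a mouse tibia. Rocking just keeps fresh solution at the bone surface, so at worst you lost a few hours of progress in a three-week decalcification. Fixed bones that stayed cold and submerged won't have suffered any change to their H&E staining or adipocyte outlines.

Changing the solution and restarting the rocker was all they needed. Keep your usual schedule and X-ray on day 21 as planned, with no extra time added for last night.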